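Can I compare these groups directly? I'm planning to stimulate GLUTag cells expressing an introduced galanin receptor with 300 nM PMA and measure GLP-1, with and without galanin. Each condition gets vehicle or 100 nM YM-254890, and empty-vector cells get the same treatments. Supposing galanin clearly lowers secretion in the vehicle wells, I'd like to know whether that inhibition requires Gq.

Yes, compare the vehicle and YM groups as planned. The time to worry is when GLUTag secretion is driven by forskolin plus IBMX, because YM lowers that response on its own, even at 100 nM, and the drop gets tangled up with the receptor's effect. Your stimulus is PMA, and YM doesn't detectably lower the secretion it evokes. Both groups therefore start from a comparable baseline.

Express each galanin value as a percentage of PMA alone under the same pretreatment, and plot the raw concentrations beside it. Your layout already contains the wells for this, and the empty-vector cells show how much of the response belongs to the introduced receptor. Given the clear inhibition you suppose, there is no reason to change stimulus.

Keep the claim to the effect you measure, since PMA activates protein kinase C and might cover an additional Gq contribution. If YM weakens the inhibition, report support for Gq involvement. If the inhibition stays the same, conclude that it doesn't require Gq.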